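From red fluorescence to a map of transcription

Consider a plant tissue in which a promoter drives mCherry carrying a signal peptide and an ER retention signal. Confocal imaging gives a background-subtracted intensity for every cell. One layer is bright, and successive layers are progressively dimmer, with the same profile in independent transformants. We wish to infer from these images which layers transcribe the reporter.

Start with what a transcript produces. Most of its protein enters the ER and stays in that cell. Some may remain free, perhaps through an internal start codon or incomplete targeting, although the cause is untested. Free mCherry, at about 27 kDa, crosses plasmodesmata and enters nuclei. For any cell, therefore:

Total signal = ER protein + free protein made locally and retained + free protein received.

The last term can be positive without local transcription, and it falls with distance from the source. Total intensity thus cannot separate movement from graded expression. Independent transformants reproduce all three terms.

The first term does identify expression, apart from protein inherited through division, and it has a recognizable shape. To isolate it, take thin sections through the dim cells' nuclei, exposing for those cells. Count cells with a network and a ring around a dark nucleus. Treat those with only nuclear and cytoplasmic signal as probable recipients, without excluding weak expression.

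The mobile fraction is unmeasured, so no numerical correction follows. Check the boundary by RNA in situ hybridization.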